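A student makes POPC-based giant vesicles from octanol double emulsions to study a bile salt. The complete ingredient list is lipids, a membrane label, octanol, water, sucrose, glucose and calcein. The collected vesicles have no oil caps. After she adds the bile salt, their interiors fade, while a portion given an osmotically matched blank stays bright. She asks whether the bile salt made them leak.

**When can the preparation itself release dye?** Without glycerol, 5% poloxamer 188 can rupture vesicles during oil separation. Labs' experiences are mixed, so anyone using that combination should check dye retention in a small batch.

**Does that apply here?** No. Her ingredients include no poloxamer, and her vesicles still held calcein after shedding their oil.

**How should she proceed?** She can read the fading as leakage caused by the bile salt. She should subtract background, divide each vesicle's intensity by its starting value, and compare the time courses with the blank.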